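Assays undercount whenever their signal depends on a step that the activity itself can do without. Judging bacterial capsule production by colony slime is one example. Sliminess probably requires the polymer to be released, so strains that hold on to a thick coat look like modest producers.

Another is testing amino-acid-activating enzymes by isotope exchange, which works only if the reaction also runs in reverse. An active enzyme can appear dead, probably because it runs almost entirely forwards.

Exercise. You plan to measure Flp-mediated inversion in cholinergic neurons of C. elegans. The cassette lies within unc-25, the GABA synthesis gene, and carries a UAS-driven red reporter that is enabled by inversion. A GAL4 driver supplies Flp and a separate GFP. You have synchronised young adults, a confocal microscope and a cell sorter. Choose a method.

Solution. Counting red cells would add expression to the requirement for inversion, much as slime adds release and exchange adds reversal. These neurons should have unc-25 off, so counts might fall far below the true rate.

Fly FlpStop reporters in Gad1 stay dark in cholinergic Mi1 neurons, although those in ChAT label most, probably because silencing of the host extends to the insert. Worms may differ, so test this pairing. Sort green cells and measure inversion by quantitative orientation-specific PCR. Before rejecting a dark allele, try it with a pan-neuronal driver and Flp, and try your driver with a reporter known to label those cells.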